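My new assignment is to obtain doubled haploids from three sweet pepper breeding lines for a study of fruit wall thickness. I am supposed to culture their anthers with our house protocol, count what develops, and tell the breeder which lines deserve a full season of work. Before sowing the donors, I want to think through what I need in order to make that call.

I should try a second induction medium before writing off any line that makes only callus. My reason comes from eggplant × Solanum elaeagnifolium backcrosses, where some genotypes go from callus alone to embryos when the medium is replaced. Pepper may not follow suit, but the house protocol by itself cannot tell me whether a poor result belongs to the line or to the plates.

The recipe to borrow is MS with vitamins at 2.2 g/L, sucrose at 15 g/L, zeatin riboside at 2 mg/L and Gelrite at 7 g/L. I will copy it whole, since it is unclear which difference from the standard eggplant medium matters.

Staging comes first. I will look at microspores across bud sizes and select for the vacuolate stage in each pepper line, as eggplant anther lengths are no guide here. Every sterilised bud will contribute anthers to both media, so that bud quality cannot favour either.

Handling has to match too. Both sets will get our pepper pretreatment, heat shock, lighting and transfer dates, leaving the induction medium as the only difference. Embryos that reach the cotyledon stage will go onto hormone-free medium for rooting.

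My score sheet needs one column for embryos and another for callus, filled in after the first and second months. If I simply wrote down responding anthers, I could miss the very change I am looking for. I will also keep any callus that grows from within an anther.

Then I need flow cytometry on the regenerants. A diploid could come from the anther wall, so it counts only if markers show that almost all the parent's heterozygosity is gone.

If the borrowed recipe gives a line more microspore-derived embryos, I will recommend it and budget from my pepper yields. If not, that line stays on the house medium, and I will attempt to regenerate its callus before advising the breeder to drop it.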